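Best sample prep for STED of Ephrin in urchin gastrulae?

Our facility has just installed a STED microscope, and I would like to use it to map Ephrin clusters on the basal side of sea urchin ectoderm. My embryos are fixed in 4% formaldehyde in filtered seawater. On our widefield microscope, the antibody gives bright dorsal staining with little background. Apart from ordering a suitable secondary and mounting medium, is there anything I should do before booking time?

**Best answer:** Fix a new batch in PEM. Most Ephrin signal in these embryos sits on cytonemes, actin-containing threads 0.1–0.2 µm wide that extend up to 15 µm into the blastocoel. Seawater formaldehyde loses them, as do ordinary buffered formaldehyde and methanol. The cell bodies still stain convincingly, but no gain in resolution can recover the missing threads.

Make fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. This buffer probably helps by removing calcium and stabilizing the cytoskeleton. Take nearly all the seawater off your live embryos, since its calcium uses up EGTA. Add at least 20 volumes of fixative, leave for 20 minutes at room temperature, and wash gently in PBS before blocking and staining.

PEM for 20 minutes has worked in urchins, but the other conditions are conventional starting points. Before booking, compare both fixatives on spare embryos with phalloidin, looking for long basal projections. Then include at least 15 µm of blastocoel in your STED fields and check that Ephrin-positive threads contain actin.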